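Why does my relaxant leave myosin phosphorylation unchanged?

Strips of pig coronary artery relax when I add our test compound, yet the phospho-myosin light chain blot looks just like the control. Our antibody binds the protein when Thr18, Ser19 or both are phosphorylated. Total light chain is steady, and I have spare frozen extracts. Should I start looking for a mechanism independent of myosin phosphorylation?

Not yet. Your antibody adds singly and doubly phosphorylated light chain together, so a gain in one could conceal a loss of the other. Digest the extracts with a protease that preserves the epitope and leaves both residues together. Add equal amounts of heavy peptide standards for each form to every digest, capture with that same antibody, and resolve the forms by mass spectrometry. For each, divide the treated endogenous/heavy ratio by the control ratio, then by the total light chain fold change. Judge the two forms separately before changing direction.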